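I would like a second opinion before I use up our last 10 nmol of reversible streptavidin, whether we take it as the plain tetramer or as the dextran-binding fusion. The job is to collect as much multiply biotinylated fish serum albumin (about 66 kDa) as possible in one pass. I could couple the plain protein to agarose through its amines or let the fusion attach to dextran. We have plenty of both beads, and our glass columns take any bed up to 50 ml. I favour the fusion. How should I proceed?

Most people would try the oriented fusion first, because it leaves more pockets usable, and here that is right.

The choice can backfire when the bed is small and fixed. Fusions may saturate beads at such low density that amine-coupled agarose holds about twice as much target per millilitre. Your columns, however, take 50 ml, and you will immobilize only 10 nmol either way. Sparse packing merely means using more beads, so what counts is target bound per tetramer.

At a provisional saturation density of 5 nmol/ml, your fusion needs 2 ml of dextran. Use about 4 ml so that detached ligand has room to rebind, and check that little ligand remains unbound.

Assuming two usable sites at 0.75 efficiency, 10 nmol should bind 15 nmol of albumin, or about 1 mg. Amine coupling at 0.5 efficiency would give about 0.66 mg. Plan on loading roughly 0.8 mg with 30 minutes of contact.

These efficiencies are only starting values, so keep and assay the flow-through, washes and eluate to confirm both binding and recovery.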